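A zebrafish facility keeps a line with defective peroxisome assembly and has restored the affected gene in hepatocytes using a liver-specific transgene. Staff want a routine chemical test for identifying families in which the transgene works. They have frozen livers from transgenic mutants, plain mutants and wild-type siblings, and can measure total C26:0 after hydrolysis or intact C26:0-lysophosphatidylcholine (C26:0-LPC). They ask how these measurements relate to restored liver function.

The usual approach treats either assay as a measure of the same accumulation, but a sum does not determine its parts.

Write total C26:0 as T = B + L, where L is the LPC pool and B contains all other C26:0 chains. When L is small, T mainly reports B. With roughly first-order removal, each pool settles at its input rate divided by its removal constant. Restored hepatic oxidation can drain B. However, L also depends on phospholipid remodeling, lysophospholipases, export and possibly delivery from mutant tissues. If its ratio of input to removal stays unchanged, L stays high while T falls almost to normal.

Therefore, measure both in the same liver samples. For each that separates age-matched controls, calculate (mutant − transgenic) / (mutant − wild type) with a confidence interval. Adopt the assay that tracks transgene expression, peroxisome recovery and histology, and do not discard a family for high LPC alone.

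LPC can persist for months in corrected mouse liver, for unknown reasons. Fish may differ, which these paired measurements will reveal.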